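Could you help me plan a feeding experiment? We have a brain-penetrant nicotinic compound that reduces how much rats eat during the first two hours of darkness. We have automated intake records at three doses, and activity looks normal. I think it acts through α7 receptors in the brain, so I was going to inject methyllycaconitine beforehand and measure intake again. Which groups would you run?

Unchanged feeding suppression counts against brain α7 only if those receptors were actually blocked. Injected methyllycaconitine can reach peripheral receptors while missing most central ones. In mice, even 10 mg/kg may occupy only around one brain α7 receptor in six, so a negative result would leave your question open.

Let brain occupancy decide your blocker. Try NS-6740, which can nearly saturate mouse brain α7 at 10 mg/kg subcutaneously. These estimates rest on little evidence, and labs disagree, so check them in rats first. Treat about four per dose and collect forebrain at the time feeding would be measured. The percentage fall in specific α7 radioligand binding relative to vehicle is your occupancy.

Confirm in vitro that the blocker inhibits your compound's α7 currents, and screen its other targets, especially 5-HT3A. Then run vehicle, compound, blocker and the combination, using nearly saturating blocker and a low effective compound dose. Add a known α7 agonist with and without blocker. Reversal supports α7 if the blocker alone leaves intake unchanged, while direct brain infusion can help locate the effect.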